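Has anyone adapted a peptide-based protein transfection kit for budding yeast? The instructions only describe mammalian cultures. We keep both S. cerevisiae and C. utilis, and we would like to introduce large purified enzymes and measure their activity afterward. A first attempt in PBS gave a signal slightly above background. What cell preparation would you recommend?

If your kit is Xfect, use whole cells and concentrate on the liquid you suspend them in. Making spheroplasts sounds necessary for bulky cargo, but both species admit even tetrameric β-galactosidase about equally well with or without their walls.

Take a YPD culture below OD600 1 and wash it into 10 mM MES, pH 6.0, with no salt, at around 4 × 10⁷ cells per mL. Preincubate protein and peptide for half an hour at room temperature, using 4–5 µg for β-galactosidase and titrating other enzymes. Give the cells an hour with the mixture at 20–37°C, then rinse with PBS. Before lysis, remove surface protein with 1% trypsin in PBS for five minutes at 37°C and wash again. Always run a protein-only control.

For C. utilis, expect somewhat more than double the activity of the ordinary PBS procedure. Few strains have been examined, so try both buffers on early-log and mid-log cells of yours, and check whether either buffer alters the free enzyme's activity.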